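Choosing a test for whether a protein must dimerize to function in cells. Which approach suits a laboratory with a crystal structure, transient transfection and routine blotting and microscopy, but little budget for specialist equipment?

I'd use the structure to design mutations that break the dimer, then test whether those mutants rescue function in cells lacking the endogenous protein.

Run the structure through the free PISA server and choose two or three separate substitutions, typically changing buried hydrophobic interface residues to Arg or Glu, well away from active or binding sites. Include a surface mutation outside the interface as a control. Compare these with wild type and empty vector 24 to 48 hours after transfection, using knockout cells or siRNA against the 3' UTR. Titrate the DNA to match protein levels, since monomers are often less stable, and check solubility and localization. Judge solubility by blotting detergent supernatants and pellets from the same constructs you use for rescue. An overexpressed monomer may be insoluble even if it folds when purified and its fluorescent fusion looks diffuse.

Confirm that dimerization is lost by co-immunoprecipitating HA- and FLAG-tagged copies, with the mutation in both. If even the wild-type dimer falls apart during washing, crosslink intact cells with 0.5 to 1 mM DSS for 30 minutes at room temperature, quench with Tris and blot. Wash and crosslink in PBS, because amines in medium consume the reagent.

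If several well-behaved mutants lose both dimerization and function, you have a good case. To exclude misfolding more firmly, reverse each side of an interface salt bridge and look for restored function when the changes are combined. Without a suitable salt bridge, try restoring activity with an FKBP F36V fusion and 10 to 100 nM AP20187.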